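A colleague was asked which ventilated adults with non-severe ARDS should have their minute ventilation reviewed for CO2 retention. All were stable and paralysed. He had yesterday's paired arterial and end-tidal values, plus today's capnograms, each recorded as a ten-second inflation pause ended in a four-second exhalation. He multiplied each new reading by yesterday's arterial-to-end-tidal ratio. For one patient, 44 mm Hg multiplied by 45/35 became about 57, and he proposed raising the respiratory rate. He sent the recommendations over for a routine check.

The recommendations need redoing, because the multiplication corrects for a gap that today's breaths no longer have.

Yesterday's ratio describes ordinary tidal breathing. Carrying it over assumes that a fixed dead space dilutes every exhalation equally. A 10-second inspiratory hold with a 4-second expiration removes the average shortfall and slightly overshoots, even in non-severe ARDS. The likely explanation is that gas mixes and moves towards venous PCO2, closed units reopen, slow units empty and the analyser settles.

The reading of 44 therefore points to a PaCO2 of about 42–43, with a plausible range of roughly 36–49. It gives no support to a rate increase based on 57.

Rebuild the recommendations from readings obtained this way:

1. Verify stable haemodynamics, absent respiratory effort and tolerance of a pause, and chart the usual end-tidal value.
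2. Immediately beforehand, select 10 breaths per minute and an I:E ratio of 1:2, keeping the same inspired oxygen.
3. Maintain an end-inspiratory hold for 10 seconds.
4. Take the PCO2 at the end of the first exhalation. Require a plateau and a passive flow trace, because effort can pull the value down.
5. Return to the prescribed ventilation, and do not average back-to-back holds, which may interact.

Use the values unscaled, and flag those above 48 mm Hg for a blood gas and ventilation review. Expect that rule to flag about one in ten patients without hypercapnia and to miss about one in four who have it, so clinical concern still warrants sampling.

The supporting evidence is narrow, and in ARDS it is confined to COVID-19. Check it locally with arterial samples taken just before the hold, calculating mean difference ±1.96 SD for both breath types and accounting for repeated measurements. Do not extend the approach to severe ARDS, hypocapnia, instability or brain injury, or rely on it for fine titration.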